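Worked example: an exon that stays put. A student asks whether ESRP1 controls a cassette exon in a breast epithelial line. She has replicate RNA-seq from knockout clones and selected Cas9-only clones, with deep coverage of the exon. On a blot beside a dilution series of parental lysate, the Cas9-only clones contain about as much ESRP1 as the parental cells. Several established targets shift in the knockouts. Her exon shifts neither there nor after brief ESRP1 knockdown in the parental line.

A knockout comparison measures the effect of the protein present in the control. It can mislead when a clone emerges from selection with much less protein than the parental line, because only the most sensitive targets may then differ. Here the blot places the controls at the parental level. The comparison spans the range from normal to none, and the ordinary analysis applies.

First, count the reads supporting inclusion and skipping in each sample. An included cassette exon creates two junctions and a skipped exon creates one, so average the two inclusion counts to obtain I, and call the skipping count S.

Second, calculate the inclusion fraction, I/(I + S). Raw junction counts are unsuitable because they rise and fall with the abundance of the transcript even when splicing is constant.

Third, average the replicate cultures within each clone, and estimate the difference between knockout and control clones with a confidence interval. Treat the clone as the unit of replication. Compare the interval with the smallest change that would matter biologically, for which ten percentage points is a common choice. This step now carries the most weight, because a narrow interval around zero excludes a substantial effect while a wide one leaves the question open.

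Fourth, confirm the candidate and the established targets by RT-PCR with primers in the flanking exons. The established targets show that ESRP1 activity was lost and that the assay detects the consequences. The knockdown already in hand makes adaptation during cloning an unlikely explanation for the unchanged exon.

Finally, state the result. Provided that the interval is narrow and RT-PCR agrees, the student can write, "ESRP1 has little influence on inclusion of this exon in these cells under the conditions tested." She has no need to derive new controls or titrate the protein before doing so.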